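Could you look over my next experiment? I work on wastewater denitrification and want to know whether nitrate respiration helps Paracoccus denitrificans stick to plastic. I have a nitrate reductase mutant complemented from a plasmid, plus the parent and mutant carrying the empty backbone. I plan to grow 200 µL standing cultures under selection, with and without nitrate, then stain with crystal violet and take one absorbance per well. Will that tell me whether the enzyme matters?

First add the parent and mutant without any plasmid, each with and without nitrate. They test the gene directly and expose any shift caused by the backbone or antibiotic.

Then photograph the dried, stained wells from the side and underneath before adding solvent, and score the floor and waterline ring separately. Anaerobic respiration may promote attachment mainly on the floor, while an empty vector can thicken the ring enough to conceal what would have been a doubled total. This concern comes from Shewanella, so let your controls show whether it applies to Paracoccus.

If rings are heavy or differ among strains, put 50 µL of 30% acetic acid on the floor alone. Cover it for 15 minutes without shaking, then transfer it into 50 µL of solvent. Extract the walls in 250 µL for 15 minutes and take 100 µL. Read both at 590 nm, multiplying blank-corrected values by 100 for floor and 250 for ring.

This split is unvalidated. Check that floors clear, rings survive, and the sum matches parallel whole wells. Otherwise, quantify floor images.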